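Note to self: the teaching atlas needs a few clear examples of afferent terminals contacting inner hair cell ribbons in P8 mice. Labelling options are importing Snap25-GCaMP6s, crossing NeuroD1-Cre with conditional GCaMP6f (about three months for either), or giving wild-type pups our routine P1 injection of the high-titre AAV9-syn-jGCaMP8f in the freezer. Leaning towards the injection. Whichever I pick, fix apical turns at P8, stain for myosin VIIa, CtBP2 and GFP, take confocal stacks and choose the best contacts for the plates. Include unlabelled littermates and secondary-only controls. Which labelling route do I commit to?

The virus leaves the freezer and enters a P1 pup by a procedure that is already routine, so delivery needs no development. Where does it go from there? Some should reach spiral ganglion neurons, where the synapsin promoter will drive expression. Others will be missed, which would matter if you were counting innervation. For a few chosen examples, patchy labelling can help by separating a bouton from its neighbours.

Could it also reach the wrong neurons? AAV9 can spread to the brainstem, and olivocochlear efferents contact inner hair cells directly at P8, so a green terminal is not automatically afferent. However, you will be choosing boutons directly apposed to a CtBP2 ribbon within a myosin VIIa-positive cell. That arrangement is the anatomical mark of an afferent contact, and the stacks let you pass over ambiguous ones. The broadly neuronal Snap25 line would not remove this ambiguity anyway.

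Next, the protein has to be made and reach the terminals. Is seven days enough? Expression may still be rising, but the titre is high, the peripheral fibres are short, and cytosolic GCaMP can spread along them. Only a handful need to fill well. Heavy expression could buffer calcium or distort some cells, but you are measuring no physiology, and swollen or beaded fibres would not be chosen for a plate.

What survives fixation? Calcium sensing is lost, but the GFP-derived part of the protein remains recognisable to common polyclonal GFP antibodies. Staining therefore amplifies modest expression and makes the kinetic differences between the three indicators irrelevant. Unlabelled littermates and secondary-only samples will reveal autofluorescence or nonspecific binding that might pass for label.

Finally, the images are selected by eye. That would bias an estimate of typical bouton size or contact frequency, but an atlas claims neither. Three months of importing or breeding would mainly buy more uniform coverage, which these plates do not need.

Commit to the P1 injection of AAV9-syn-jGCaMP8f, with the staining and controls you have planned.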